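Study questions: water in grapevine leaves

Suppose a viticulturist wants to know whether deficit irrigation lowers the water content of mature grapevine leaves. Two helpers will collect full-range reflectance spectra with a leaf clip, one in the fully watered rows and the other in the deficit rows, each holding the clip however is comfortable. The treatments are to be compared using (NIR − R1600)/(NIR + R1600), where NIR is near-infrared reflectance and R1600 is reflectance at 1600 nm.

**1. Most people would begin by averaging the index for each treatment. Why might that mislead here?**

The helpers may favour opposite faces of the leaf, which would tie face to treatment. In durum wheat flag leaves, the lower face reads wetter on this index, conceivably through a difference in structure or composition. It does so even though the upper face reflects less in the strong water bands near 1400 and 1900 nm. If vine leaves also have a face gap, it could exaggerate or conceal the effect of irrigation, and taking more scans in the same way would not remove it.

**2. How should the viticulturist find out whether it matters in vines?**

She should take about 20 leaves from each treatment and scan both faces of every leaf, labelling each scan. From each spectrum she calculates the index and also fits the PROSPECT 5 leaf model to obtain equivalent water thickness, an estimate of water per unit area. For each measure, she subtracts the upper value from the lower within each leaf and averages those differences. She then compares this gap with the difference between treatments on a single face. Where the face gap is a meaningful fraction of the treatment gap, faces must not be mixed on that measure. Wheat cannot tell her the size or the sign to expect in vines.

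**3. Which measure should she use for the survey?**

With one recorded face, she can keep the index. For any scans of mixed or unknown face, equivalent water thickness is the better candidate, as it separates water regimes in durum flag leaves with no detectable face effect. She should use it that way once her paired scans show the same in vines. To quote absolute water contents, she would also check a subset against (fresh mass − dry mass)/area, since both faces could share an error. As the survey has yet to begin, she should have both helpers scan and record the upper face, and compare the treatments with the index.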